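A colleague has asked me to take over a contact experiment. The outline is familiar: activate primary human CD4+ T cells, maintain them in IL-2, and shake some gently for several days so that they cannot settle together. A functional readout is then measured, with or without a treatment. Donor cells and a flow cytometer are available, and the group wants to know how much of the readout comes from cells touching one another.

I should measure CD25 and ICAM-1 in untreated shaken and static cells before assigning anything to contact. I expect shaking to lower both, although the cells are already activated and have IL-2. If our readout rises with activation, the simple comparison could exaggerate the direct role of touching. Perhaps clusters provide local signals that IL-2 in the medium cannot replace, though that idea is untested. Matching growth curves would not reassure me.

For the setup, I'll activate each donor's cells together and only then divide them, keeping plate model, volume and density constant. Should the shaker demand broader wells, those get their own static control. Both arms need treated and untreated wells, since an increase from a depressed baseline can vanish against a static reference.

For sampling, I'll take cells at division, at around two days and at every readout. I'll collect the positive fraction and the intensity across all viable single cells, because dimmer cells may never leave the positive gate. Alongside that, I'll make sure that clusters diminished and survival held up.

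For analysis, each donor gives me d = log2(shaken intensity / static intensity) for each marker without treatment. Zero means no shift, and negative means a loss. With no accepted magnitude to borrow, I need a pilot's average and variability to choose donor numbers, and any forecast figure must say schematic. Treatment effects come from log2(treated / untreated) inside each arm, paired by donor.

If the markers are down, the report will say that agitation, contact and activation changed together. A claim about contact will wait for another approach, such as blocking LFA-1 in unshaken wells.

The pilot also checks the premise, since the evidence is modest and not consistent across labs. Identical plates or orbital motion might soften the effect. I won't extend it to resting cells, cell lines, brief shaking, other markers or perfused bioreactors.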